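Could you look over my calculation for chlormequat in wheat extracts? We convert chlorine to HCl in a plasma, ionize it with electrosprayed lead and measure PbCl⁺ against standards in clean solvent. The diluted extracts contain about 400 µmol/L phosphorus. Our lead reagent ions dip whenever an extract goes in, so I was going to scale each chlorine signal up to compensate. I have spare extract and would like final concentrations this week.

Correct with the measured response of a chlorine spike instead. Divide the signal it adds in extract by the signal it adds in solvent, then divide your blank-subtracted results by that fraction.

Lead is chloride-selective, as its aqueous formation constants suggest. Phosphorus converts the reagent ions to PbH₂PO₄⁺, which probably still ionizes HCl, so their dip overstates chlorine signal loss roughly threefold. Your scaling would therefore inflate the concentrations. That estimate rests on model compounds, so confirm recovery in wheat extract at a second spike level.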